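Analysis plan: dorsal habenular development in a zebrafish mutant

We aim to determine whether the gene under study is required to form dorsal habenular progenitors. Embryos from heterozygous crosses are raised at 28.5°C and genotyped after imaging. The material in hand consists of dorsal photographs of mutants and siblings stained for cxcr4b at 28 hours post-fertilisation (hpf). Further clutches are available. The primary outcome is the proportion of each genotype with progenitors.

Counting embryos with paired patches would be the usual analysis, but at 28 hpf those patches are mainly pineal projection neurons, which can persist when habenular progenitors never form. Normal habenulae then show at most a few positive cells, on the left.

We will therefore measure the primary outcome at about 36 hpf, outlining the pineal in confocal sections and scoring cxcr4b in each flanking habenula. Habenular brn3a at 48 hpf will provide confirmation. Because these timings rest on limited evidence, absence will count only if essentially all stage-matched siblings are positive.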